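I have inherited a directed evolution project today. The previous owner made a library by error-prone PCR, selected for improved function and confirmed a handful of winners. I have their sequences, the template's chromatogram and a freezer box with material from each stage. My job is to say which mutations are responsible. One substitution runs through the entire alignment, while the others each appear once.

My instinct is to credit the recurring one. But recurring compared with what? I need its frequency in the library that entered selection, and the chromatogram only describes the majority of molecules at an earlier step. A minority could have swept through during amplification or cloning. Would the varied accompanying mutations rule that out? No, because descendants of one molecule keep collecting separate errors.

So I will find the preselection tube, plate it with selection for the vector alone and sequence about four arbitrary colonies. My chance of catching a variant at frequency f in n clones is 1 − (1 − f)^n. Four give me about 94% for something occupying half the library, though I would need more to argue that it was scarce.

If the substitution turns up, I will label it likely background and concentrate on the changes that distinguish the winners. I do not know how often libraries go this way, so I must check this one. My final answer will rest on single mutants, including the recurring one, rebuilt in a verified parental clone and compared with it in fresh cells.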